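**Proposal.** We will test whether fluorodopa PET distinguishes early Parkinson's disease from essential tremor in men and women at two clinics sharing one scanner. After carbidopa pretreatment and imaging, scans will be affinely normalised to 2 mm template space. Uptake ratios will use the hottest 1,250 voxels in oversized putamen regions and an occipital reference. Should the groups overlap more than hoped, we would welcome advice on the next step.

**Review.** The plan applies a sample of constant size to anatomy that has been rescaled by varying amounts. Where shape or size contributes to a score, those best endowed with it appear to have more of the target property. In chromosome contact data, the inactive X seems more abundant than it is, possibly because its folding changes how many contacts are recovered.

The trait to examine here is head volume. Striatal volume scales only as intracranial volume^0.4, so normalisation leaves small-headed people with disproportionately large striata. In transporter SPECT, a fixed count then selects only the hottest core and inflates their ratios. I suspect the same with fluorodopa. Small-headed patients would drift up and large-headed controls down, and a useful tracer might be dismissed.

Before changing tracer or recruiting further, compute DET, the determinant of each affine from native to template millimetres. Regress the tremor group's ratios on it. If the slope is positive, reanalyse everyone with round(1250 × DET^0.6) voxels and derive a new threshold. The slope should flatten and the overlap lessen, but verify both, as this correction comes from SPECT.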